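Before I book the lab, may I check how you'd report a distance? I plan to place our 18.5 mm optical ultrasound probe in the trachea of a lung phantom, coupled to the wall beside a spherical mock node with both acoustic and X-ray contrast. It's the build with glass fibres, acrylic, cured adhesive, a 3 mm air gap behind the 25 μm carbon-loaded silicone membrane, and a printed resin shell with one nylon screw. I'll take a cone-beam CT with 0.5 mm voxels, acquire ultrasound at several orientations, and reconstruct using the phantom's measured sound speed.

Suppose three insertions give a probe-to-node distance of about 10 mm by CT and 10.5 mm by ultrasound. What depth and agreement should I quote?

The obvious reading is that the node lies about 10 mm from the probe and that the methods agree to about 0.5 mm, which is one CT voxel, or 5% of the distance.

What could undo that is the probe spoiling the CT just where you need to measure. Streaks or blooming would have to hide or shift the probe face or the near edge of the node. Severe artefacts of that kind usually come from strongly attenuating parts, such as metal housings, wiring or lead-based piezoelectric ceramics, and your build has none. Acrylic, adhesive, resin and nylon attenuate broadly like soft tissue. Glass is closer to bone, so the fibres may look bright and cause mild shading, but that shouldn't obscure a contrasted node a centimetre away. I would trust the CT as your reference.

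Can you pick the same starting point in both images? The 25 μm membrane won't be resolved on CT, but the air gap behind it is six voxels deep and will be clear. Its front boundary marks the membrane, where the ultrasound originates, so measure from there to the nearest node surface in both. You're already using the measured sound speed, so the ultrasound depth scale is covered.

That leaves a half-millimetre difference, which is comparable to the uncertainty of locating two edges on that CT grid. It isn't persuasive evidence of bias, and three insertions are too few for formal limits of agreement, so give the paired values or their range.

The straightforward reading holds. I'd write: "The probe-to-node distance was approximately 10.5 mm by ultrasound and 10 mm by cone-beam CT (three insertions), agreeing to about 0.5 mm, or one CT voxel." Go ahead and book the lab.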